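**Reading lifetime profiles**

To measure gene delivery into a cell layer, researchers count fluorescent cells. Viewed from above, positive cells resting on the layer seem part of it, so the count runs high until each is located in a side view.

To catalogue vesicle RNA, researchers precipitate culture medium. If the culture is infected, virus comes down too and adds its RNA, unless first broken by heat and digested. Neither readout distinguishes members from bystanders.

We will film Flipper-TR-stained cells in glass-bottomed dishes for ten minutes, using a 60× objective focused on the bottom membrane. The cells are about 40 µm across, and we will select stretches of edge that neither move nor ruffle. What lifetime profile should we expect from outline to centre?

This measurement also reaches a place where unlike structures lie too close to separate, so it will report a mixture. Adhered membrane is our cell layer, and free membrane turning upward is probably our bystander. Edge values will run high, suggesting actin pushing where there is none. We cannot strip this neighbour away, so we need a baseline.

On glass, adhered membrane reads about 0.25 ns below free membrane. Expect mainly an actin-independent rim, 1–2 µm wide, although that profile is an inference for quiet edges. Protrusive tension would add a roughly linear fall over about 10 µm.

1. Bin lifetime to at least 10 µm inward.
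2. Repeat in shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632.
3. Subtract the arrested profile, which should leave little at quiet edges.
4. Attribute only a slope beyond the rim to protrusion.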